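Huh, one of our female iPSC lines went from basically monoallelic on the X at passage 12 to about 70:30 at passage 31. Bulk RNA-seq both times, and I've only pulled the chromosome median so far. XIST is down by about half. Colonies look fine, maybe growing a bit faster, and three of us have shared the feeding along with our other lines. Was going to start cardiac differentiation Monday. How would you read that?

My best bet is erosion of X-inactivation, which is common in female iPSCs over that many passages and fits both falling XIST and faster growth. However, a median of 70:30 is a big shift for partial erosion, so I'd exclude a mixed culture before Monday.

1. Erosion would give patchy reactivation, with some genes becoming biallelic while others stay monoallelic. It generally doesn't reverse on differentiation, so the fix is an earlier vial.

2. Another line may have crept in during shared feeding. A faster-growing male or XIST-negative line could explain all three observations. In that case, discard the culture and thaw authenticated stock.

3. A minority of cells with the opposite X active may have expanded, if the line wasn't strictly clonal. That would move nearly all genes together, although it explains the XIST drop less well. Recloning or earlier stock would solve it.

Your existing reads should separate these today. First, take well-covered autosomal SNPs that were homozygous at passage 12 and look for new alleles at passage 31. Their appearance across the genome means contamination, and you can match them against your other lines. Check RPS4Y1 and DDX3Y too, for a male contributor. If identity is clean, plot the allele ratio gene by gene along the X at both passages to see whether the shift is patchy or uniform. If it remains ambiguous, XIST RNA FISH or H3K27me3 staining will show how many nuclei have lost their inactive X focus.

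The faster growth also warrants a copy number check, particularly for gains of 20q11.21, 12p, 17q and X. Use a SNP array or targeted qPCR, since karyotyping usually misses the small 20q gain.

I'd thaw a vial from near passage 12 now and give it two passages before differentiating, even if that costs a week or two. If identity checks out, Monday's run can go ahead as a pilot, but I wouldn't rely on it for X-linked disease modelling or sex comparisons.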